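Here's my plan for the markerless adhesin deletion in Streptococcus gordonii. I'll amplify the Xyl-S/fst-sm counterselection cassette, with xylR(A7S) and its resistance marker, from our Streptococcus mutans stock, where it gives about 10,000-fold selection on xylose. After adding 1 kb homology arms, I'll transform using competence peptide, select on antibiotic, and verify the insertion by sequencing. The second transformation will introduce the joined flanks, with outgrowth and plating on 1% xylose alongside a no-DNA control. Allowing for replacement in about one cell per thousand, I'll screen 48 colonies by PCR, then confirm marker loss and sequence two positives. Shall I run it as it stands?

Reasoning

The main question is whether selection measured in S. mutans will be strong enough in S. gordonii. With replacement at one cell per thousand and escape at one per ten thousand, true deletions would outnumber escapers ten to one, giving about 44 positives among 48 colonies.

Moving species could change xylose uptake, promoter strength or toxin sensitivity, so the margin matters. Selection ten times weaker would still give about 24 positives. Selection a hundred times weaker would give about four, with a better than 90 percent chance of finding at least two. But nothing in the plan sets a hundredfold as the worst case, since the only measurement comes from another species.

How far selection actually falls cannot be worked out from the design, and had to be measured experimentally. With XylR(A7S), xylose gives essentially no counterselection in S. gordonii. The A7T variant, which performs equally well in S. mutans, still gives around a thousandfold. That rests on little strain coverage, so it is a starting estimate.

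Could a bigger screen compensate? With almost no killing, deletions stay near one colony per thousand. Your 48 colonies would have only about a 5 percent chance of including even one, and a dependable hit would take some 2,500. Sequencing would merely confirm an intact cassette, and the plate without DNA would reveal the failure only after both transformations.

So do not run it as it stands. Use fst-sm with XylR(A7T), confirming that allele when you sequence the insertion. Before the second transformation, plate dilutions of several insertion clones with and without 1% xylose. Proceed with one that grows normally uninduced and loses at least a thousandfold in colony count on xylose. About half the survivors should then be deletions, and 48 colonies will be ample.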